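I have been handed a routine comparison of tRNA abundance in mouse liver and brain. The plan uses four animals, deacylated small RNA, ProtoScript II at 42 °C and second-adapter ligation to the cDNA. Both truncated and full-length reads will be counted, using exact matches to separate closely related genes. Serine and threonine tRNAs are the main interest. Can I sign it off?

The counting rule assumes that a normally accurate enzyme will either copy correctly or stop. But a reputation gained on common substrates does not tell me what happens at a rare one. If the enzyme carries on and makes an error, a filter demanding perfection will selectively discard molecules containing that feature.

Mouse serine and threonine tRNAs carry m³C at position 32. Reads miscopied there would be thrown away, so I would undercount the very families we care about. A tissue with more methylation could appear to have less tRNA.

On synthetic RNA and human tRNA, ProtoScript II does read through m³C with strong misincorporation, mostly seen as C-to-T. Its M-MuLV origin and general fidelity would not have told me so, and the cause is unknown. I suspect the same in mouse, and will check before signing.

I will copy one sample with and without AlkB D135S treatment, two hours at 25 °C, using the supplied RT buffer, 1 mM dNTPs and 10 mM DTT for an hour at 42 °C and 16 hours at 35 °C. Permissive alignment should reveal mismatches at position 32 that shrink after treatment. If it does, I will exempt m³C positions from the exact-match rule.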